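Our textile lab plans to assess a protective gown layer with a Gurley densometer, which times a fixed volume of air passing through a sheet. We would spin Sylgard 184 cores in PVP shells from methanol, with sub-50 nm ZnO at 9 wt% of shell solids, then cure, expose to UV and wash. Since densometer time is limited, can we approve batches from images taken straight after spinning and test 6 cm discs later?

Blending particles into the shell and approving the fibers by appearance is the customary shortcut, but here it passes sheets that end up virtually airtight. The fibers look flawless in their shells. After curing, UV and washing, hardly any air gets through, probably because the openings between fibers have narrowed or closed. On your densometer, that means very long passage times. Washing also carries off much of the ZnO.

Change the sequence before booking the instrument. Spin unloaded shells onto a collector at 100 °C, leave the sheets at that temperature for a further 24 hours, and wash each disc in three 5 mL portions of ethanol. Next, cover it with 9.1 mL of ZnO in isopropanol at 0.108–0.35 mg/mL and illuminate for two hours at 365 nm and 5 mW/cm². This holds on to more ZnO, and most sheets breathe much as plain ones do.

For a gown, start at the bottom of that range, which kills bacteria under UV. The top leaves less than half the tensile strength. Approve batches on the Gurley times of fully washed discs, measured alongside several ZnO-free ones.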